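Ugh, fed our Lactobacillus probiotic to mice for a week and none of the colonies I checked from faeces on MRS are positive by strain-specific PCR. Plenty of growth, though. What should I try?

Your strain is probably being swamped by the mice's own lactobacilli, which grow very well on MRS. If it makes up under 1% of colonies, picking a few dozen will usually miss it.

First check that the PCR works on a colony of the pure probiotic prepared the same way, and run a 16S control on your negatives. Lactobacilli can lyse poorly, so bead-beat if those fail. Then test DNA from a whole-plate sweep and from faeces, including untreated and spiked faeces as controls. A positive sweep suggests it is alive but outnumbered, while positive faeces alone could mean dead cells or unsuitable culture conditions.

For counts, select a spontaneous rifampicin-resistant derivative on MRS with 100 µg/ml rifampicin, check that it grows like the parent, and feed that. Plate faeces anaerobically on the same medium at 37 °C for 48 hours, confirming that pre-dose pellets give no growth. Strain-specific qPCR is the alternative if you can't alter the strain.

Timing and dose are the next suspects. Many probiotics disappear within days, so collect fresh pellets about 4, 8 and 24 hours after dosing. Plate the dose too, aiming for 10⁸ to 10⁹ CFU per mouse daily, and switch to gavage if it is dying in the feed or water.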